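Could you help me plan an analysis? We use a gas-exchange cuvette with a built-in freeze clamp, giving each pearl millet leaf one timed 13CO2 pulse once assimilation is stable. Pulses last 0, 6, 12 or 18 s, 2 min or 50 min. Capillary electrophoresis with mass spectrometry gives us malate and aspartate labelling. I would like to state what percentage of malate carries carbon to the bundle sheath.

Build your estimate on the 0–18 s clamps. Plot percent unlabelled malate against percent unlabelled aspartate, leaf by leaf, fit a straight line and subtract its intercept from 100. This extrapolates to fully labelled aspartate, which stands in for the photosynthetic pool if both turn over similarly. Confirm that aspartate is mostly labelled by two minutes.

Your 50 min pulses set only an upper bound, because they also give unrelated malate time to label. That excess is not consistently large across laboratories, so work out both figures for your millet.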